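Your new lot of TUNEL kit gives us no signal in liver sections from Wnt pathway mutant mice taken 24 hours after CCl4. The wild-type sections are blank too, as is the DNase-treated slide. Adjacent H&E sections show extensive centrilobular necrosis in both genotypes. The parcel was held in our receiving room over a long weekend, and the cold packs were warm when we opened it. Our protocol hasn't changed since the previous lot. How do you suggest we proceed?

Please set that kit aside and request a replacement, because its TdT enzyme was most likely inactivated by the warm weekend. The blank DNase slide shows that the assay failed, and necrotic liver at 24 hours should label, so these results say nothing about your genotypes.

Send us the lot number, order number and delivery dates, then check the following, likeliest first:

1. To test the enzyme, run DNase-treated and injured wild-type sections with the suspect kit and a working one, side by side. If you have leftover TdT from the previous lot, substitute only that. Restored signal confirms the diagnosis.
2. If only a complete working kit gives signal, the labeling mix or another component is at fault, through heat or a lot defect. Replacement is again the fix.
3. If both kits fail, prepare fresh proteinase K and DNase, and check detection with a previously positive slide. A typical digestion is 20 µg/mL proteinase K for 15 minutes at room temperature.

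Save your mutant sections until the positive control works, and arrange midweek delivery with immediate transfer to the labeled storage temperature. Meanwhile, you can quantify necrotic area on your H&E slides. TUNEL also labels necrotic cells after CCl4, so add cleaved caspase-3 if you specifically want apoptosis.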